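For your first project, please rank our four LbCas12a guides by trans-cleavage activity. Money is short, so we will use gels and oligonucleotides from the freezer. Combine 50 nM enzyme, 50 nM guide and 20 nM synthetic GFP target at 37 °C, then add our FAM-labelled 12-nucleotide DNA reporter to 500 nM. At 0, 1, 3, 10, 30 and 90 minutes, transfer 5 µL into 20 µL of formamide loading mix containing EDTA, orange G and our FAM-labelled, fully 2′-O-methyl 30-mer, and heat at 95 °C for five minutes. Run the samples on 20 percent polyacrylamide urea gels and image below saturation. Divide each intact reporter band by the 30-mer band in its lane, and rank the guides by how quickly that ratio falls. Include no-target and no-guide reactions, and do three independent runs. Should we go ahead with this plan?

A falling ratio should mean that activated Cas12a is cutting the reporter, but I can think of other ways to lose that band. A nuclease in the enzyme or an old oligonucleotide stock would do it, as would a guide that activates the enzyme without target. Between them, the no-target reaction for each guide and the no-guide reaction contain every component, so either problem would show up there. Uneven gel loading would also weaken the band, but it would weaken the 30-mer equally and cancel out.

Could the standard itself change? I would hesitate to rely on 2′-O-methyl protection through 90 minutes with active enzyme, since results differ between labs on whether Cas12a cuts such oligonucleotides, but this 30-mer only meets Cas12a in formamide and EDTA, followed by heating. Cleavage there is very unlikely. It will run well above the reporter and its fragments, and orange G should not obscure either band. It cannot correct an inaccurate 5 µL transfer, though that error should appear as scatter across six time points and three runs without favouring any guide.

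I also wonder whether different guides could look alike. With 20 nM target and 500 nM reporter, each activated complex must turn over at least 25 times to clear the substrate. Very active guides might get through much of that in the first few minutes, but samples spanning 1 to 90 minutes give me a good chance of separating any that differ usefully. A 20 percent urea gel should resolve the intact 12-mer from its products, so cut reporter is unlikely to pass as uncut. A guide could also rank low because it loads or finds its target poorly, but that is part of the practical performance I am being asked to compare.

I am fairly confident that the ranking will reflect target-dependent cleavage under these conditions, and I would go ahead with the plan as written.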